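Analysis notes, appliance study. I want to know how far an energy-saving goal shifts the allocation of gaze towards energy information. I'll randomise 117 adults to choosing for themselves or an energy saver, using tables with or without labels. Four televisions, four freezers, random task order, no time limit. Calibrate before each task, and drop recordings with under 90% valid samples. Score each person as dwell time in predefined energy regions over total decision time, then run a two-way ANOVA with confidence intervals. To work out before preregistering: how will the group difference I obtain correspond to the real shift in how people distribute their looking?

The tracker responds to where the eyes point, so the score is the share of decision time spent in the energy regions. A goal could lengthen decisions, but if all looking increased proportionally, numerator and denominator would grow together and no difference would appear. If the extra time went only to prices, the energy share would fall, correctly, because allocation would have changed. The denominator would mislead only if the score were read as absolute viewing time.

Lost samples could also lower the score, since they add decision time without adding dwell. With at least 90% validity, however, a true share of 20% falls to about 18% at worst if loss is unrelated to gaze position. A realistic validity difference between groups would contribute only a fraction of a percentage point. Labels may alter region size and salience, but both goal groups see each format, so this cannot create a goal effect where none exists.

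The group difference should therefore track the real shift in gaze allocation in both direction and approximate size, with slight attenuation from tracking error. It can be preregistered as planned, as a percentage-point difference with its confidence interval, with the interaction showing whether the shift depends on labels.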